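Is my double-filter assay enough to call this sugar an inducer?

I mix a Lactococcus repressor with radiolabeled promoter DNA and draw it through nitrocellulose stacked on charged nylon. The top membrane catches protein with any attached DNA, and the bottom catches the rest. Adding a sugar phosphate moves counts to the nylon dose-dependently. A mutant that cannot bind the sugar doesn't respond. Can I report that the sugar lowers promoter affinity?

Best answer: Not yet. Nitrocellulose catches nonspecific protein-DNA precipitate as well as soluble complex, so a sugar that merely keeps your protein dissolved would also send counts to the nylon. Your mutant would be unresponsive either way, because both effects need sugar binding.

First try unrelated DNA of similar length. Equal retention is a warning. Then split each reaction, centrifuge one half, and count equal volumes of supernatant and unspun mixture. The difference is insoluble DNA. Filter the supernatant to get soluble complex and free DNA, expressing everything relative to a DNA-only sample.

If the sugar frees DNA at the expense of soluble complex, release is plausible. If complex stays level while the insoluble share shrinks, suspect solubilization.

Before claiming release, run full protein titrations in cleared solution, for example by thermophoresis, with no sugar, saturating sugar, and a nonbinding analogue. If spinning removes much material, your concentrations are wrong, so use less protein or adjust salt or detergent. The rise in Kd(sugar)/Kd(no sugar) must clearly exceed both replicate uncertainty and the analogue's effect.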